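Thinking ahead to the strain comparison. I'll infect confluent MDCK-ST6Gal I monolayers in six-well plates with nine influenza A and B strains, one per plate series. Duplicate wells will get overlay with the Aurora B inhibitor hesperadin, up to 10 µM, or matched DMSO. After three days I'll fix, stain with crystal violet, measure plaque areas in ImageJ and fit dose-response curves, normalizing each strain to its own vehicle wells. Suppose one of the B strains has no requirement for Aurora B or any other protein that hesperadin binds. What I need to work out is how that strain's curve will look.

Your premise removes any specific drug target from this strain's life cycle, but the virus still needs healthy cells. The main question is therefore whether three days of hesperadin damages the monolayer enough to shrink plaques anyway. DMSO normalization would not correct for that.

Aurora B inhibition occurs at roughly tens to hundreds of nanomolar in cells, so your upper doses will saturate it. However, it harms cells chiefly when they attempt division, and confluent MDCK cells in infection overlay are largely quiescent. Even those that fail cytokinesis generally remain attached for some time. Meanwhile, influenza completes a cycle in roughly 8 to 12 hours without needing mitosis. Halving plaque area means cutting the radius by about 30%, which would require a broad loss of cell function or coverage. A small dividing minority is unlikely to cause that.

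At 10 µM, inhibition of other kinases makes general stress more plausible, so the top dose is the least certain point. Uninfected wells under the same overlay for three days, checked by staining and a viability assay, will show whether it is usable.

I would expect an essentially flat curve near 100% of that strain's vehicle plaque area, with no meaningful EC50. Report it as greater than the highest tolerated concentration tested, and don't force a sigmoid through it. A dip confined to the top dose, alongside damage in uninfected wells, would be toxicity.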